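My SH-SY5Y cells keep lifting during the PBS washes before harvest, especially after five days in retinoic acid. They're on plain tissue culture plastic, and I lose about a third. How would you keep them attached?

I'd coat the plastic, since differentiating SH-SY5Y cells grip it poorly and peel off as a connected network.

1. Apply 50 µg/mL poly-D-lysine for an hour, rinse three times with sterile water and dry. If cells still lift, add 5 to 10 µg/mL laminin on top for two hours at 37°C before seeding.
2. Wash just once with warm PBS containing calcium and magnesium, pipetting slowly down the wall.
3. Start retinoic acid at 40 to 50% confluence, because crowded cultures lift in sheets.
4. Lyse directly in the dish if your assay allows.

For cultures already growing, collect the washes, spin at 300 g for five minutes and pool the pellet with your harvest, so you aren't selecting for the flatter, more adherent cells.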